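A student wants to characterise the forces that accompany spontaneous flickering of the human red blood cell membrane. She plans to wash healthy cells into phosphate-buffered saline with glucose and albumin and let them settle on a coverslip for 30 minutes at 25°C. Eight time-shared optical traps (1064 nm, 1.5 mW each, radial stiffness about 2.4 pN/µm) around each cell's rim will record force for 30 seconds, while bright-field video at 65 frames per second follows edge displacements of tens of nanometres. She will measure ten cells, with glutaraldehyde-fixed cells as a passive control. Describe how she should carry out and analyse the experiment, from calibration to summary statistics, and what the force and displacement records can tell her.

The first consideration is whether the traps alter the flickering. Haemoglobin and water absorb weakly at 1064 nm, and 12 mW in total should warm the cell by well under a kelvin, so damage within 30 seconds is unlikely. Restraint can be estimated from kBT divided by displacement variance: fluctuations of 20 to 30 nm imply an effective membrane stiffness of roughly 5 to 10 pN/µm. Adding 2.4 pN/µm would reduce local amplitude by roughly 10 to 20%, a measurable load that leaves flickering largely intact.

The other concern is the control. Fixation stiffens cells as well as stopping metabolism, so reduced motion in fixed cells cannot by itself demonstrate active forces.

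She should first calibrate pixel size, tracking noise and the force detector, checking stiffness with all eight traps running and switching much faster than the membrane responds. Bead stiffness does not transfer directly to a cell edge, so the rim needs its own calibration, for example by scanning a trap across a fixed cell while measuring light momentum. She should then choose lightly attached discocytes and record synchronised force and video for 30 seconds, with trap-free video before and after to quantify restraint and confirm recovery.

Analysis should extract subpixel contours, remove drift and whole-cell translation, and calculate distributions, root-mean-square amplitudes, spectra and force-displacement correlations at each trap. Joint analysis is limited to below about 32 Hz. The eight sites should be averaged within each cell, with means and confidence intervals reported across the ten cells and compared with fixed cells.

The experiment should work, giving fluctuating forces of roughly 0.05 to 0.1 pN, with much smaller signals from fixed cells. The records reveal the size, timescales and spatial variation of forces exerted on the traps, together with apparent membrane stiffness. Assigning a share to metabolism would require further evidence, such as ATP depletion combined with a mechanical response measurement.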